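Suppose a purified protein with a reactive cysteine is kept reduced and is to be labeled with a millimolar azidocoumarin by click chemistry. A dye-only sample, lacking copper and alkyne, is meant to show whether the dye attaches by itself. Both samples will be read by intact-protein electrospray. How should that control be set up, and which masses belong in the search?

A peak's mass equals the parent plus whatever is gained, minus whatever leaves. Searching for parent M plus reagent R assumes that nothing leaves. Yet millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin within an hour, without copper or alkyne, giving species assigned as an adduct lacking N₂ and as sulfur loss. Subtraction puts them at M + R − 28.01 and M − 32.06 Da, so searching M + R misses both. Your protein could behave similarly, and an azide-bearing control would confound dye with azide. Search both masses, and make the dye-only control an azide-free analogue.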